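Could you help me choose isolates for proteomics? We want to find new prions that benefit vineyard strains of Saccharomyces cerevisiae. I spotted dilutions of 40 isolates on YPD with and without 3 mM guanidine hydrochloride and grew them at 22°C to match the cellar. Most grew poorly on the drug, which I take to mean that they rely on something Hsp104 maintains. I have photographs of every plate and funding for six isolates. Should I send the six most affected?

Hold off on sending them. At about 22°C, 3 mM guanidine can slow or stop ordinary wild-type yeast, especially diluted cells, although it is nearly harmless at 30°C. Your ranking may therefore reflect drug toxicity. The evidence comes from plate assays on a few laboratory strains, so check by spotting your isolates and a prion-free wild type at both temperatures, using one plate batch.

Then rebuild the shortlist by separating curing from the fitness test.

1. Passage each isolate through single colonies on 3 mM guanidine at 30°C, alongside untreated lineages.
2. Carry a prion-bearing reporter through the same passages, and confirm its curing on drug-free medium.
3. Compare several treated and untreated lineages per isolate at 22°C without drug. Exclude respiration-deficient petites, which guanidine can induce.
4. Where treatment leaves a heritable growth defect, test whether deleting HSP104 in the untreated parent reproduces it without guanidine.

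Spend the proteomics budget on isolates that pass both tests, even if fewer than six qualify.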